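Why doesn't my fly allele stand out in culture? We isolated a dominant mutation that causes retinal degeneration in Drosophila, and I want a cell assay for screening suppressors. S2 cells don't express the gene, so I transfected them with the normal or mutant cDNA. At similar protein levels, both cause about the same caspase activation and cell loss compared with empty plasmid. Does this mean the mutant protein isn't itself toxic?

Matching death signals can arise from two different causes. Cells that lack your protein may still make a paralog that performs its function. The normal cDNA then oversupplies that function, while the mutant may kill through a newly acquired property. A caspase assay scores both alike.

See whether S2 cells express such a relative. If they do, deplete it with dsRNA that has no substantial match to your cDNA, alongside an irrelevant dsRNA control. Once the protein has fallen, transfect both populations with empty, normal and mutant plasmids. Make sure the depleted empty-plasmid cells grow well, and blot for knockdown and comparable expression.

Scale each measurement to empty plasmid with the same dsRNA. Using independent repeats, test whether the mutant-to-normal difference depends on the dsRNA. The telling outcome is that normal protein stops killing and mutant carries on. That points to a toxic gain of function, because a nonfunctional protein should look like empty plasmid.

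The idea rests on sparse evidence from human cells, so confirm it with a nonoverlapping dsRNA before building your screen.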